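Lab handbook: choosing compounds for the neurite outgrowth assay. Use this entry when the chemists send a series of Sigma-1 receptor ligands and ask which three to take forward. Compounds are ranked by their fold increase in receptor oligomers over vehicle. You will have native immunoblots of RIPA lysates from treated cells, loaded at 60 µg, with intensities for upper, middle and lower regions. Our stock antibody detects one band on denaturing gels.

Heavily loaded native blots can carry a strong upper band unrelated to the receptor, however clean the denaturing blot. Counting it squeezes fold changes towards one and hides good compounds.

1. Compare knockout and wild-type lanes, because background may differ between systems. Reject any region that persists.
2. Repeat at 25 µg, because lighter loading reduces this background. Fading alone is not proof.
3. Include the antagonist BD-1047, because a lower-to-middle shift supports calling these regions protomers and oligomers.
4. Rank by middle/(middle + lower) relative to vehicle, so that probable background stays out of the decision.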